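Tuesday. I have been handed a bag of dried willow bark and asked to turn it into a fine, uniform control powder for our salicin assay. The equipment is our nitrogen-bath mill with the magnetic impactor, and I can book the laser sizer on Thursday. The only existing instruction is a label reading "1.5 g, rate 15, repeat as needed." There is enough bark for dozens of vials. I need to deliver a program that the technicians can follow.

My first thought is to follow the label and work out how many repeats are needed. But that assumes each blow is equally effective at every rate. In these mills, size against rate can be U-shaped, and the fastest setting can roughly double the diameter. Perhaps the field switches before the impactor arrives, though that is unproven. A time course at 15 could level off, and I would wrongly conclude that bark goes no finer. Very long milling might even coarsen it.

So I will settle the rate first. I will weigh out 1.5 g loads and run 10 per second, followed by 8, 12 and 15. Each gets 5 minutes of precooling and four 3-minute cycles, separated by 1-minute cooling pauses. I shouldn't space the rates more widely, as a miss of two could make the particles about half again as large.

On Thursday I will calculate D[3,2] = 1/Σ(vᵢ/dᵢ) from the volume fraction vᵢ at each diameter dᵢ, and look for the lowest value. I also want D90, the 90th-percentile diameter, because leftover splinters would make small assay portions uneven.

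Only then does time come in. At the best rate I will keep four cycles, try lengths of 1, 2, 3, 4 and 5 minutes, and take the first on the plateau. After that I will grind independent loads at the chosen rate and on either side. Remeasuring the same powder would not tell me whether the milling repeats.

If the booking falls through, my provisional program is four 4-minute cycles at 10. That guidance comes from a single root in a single mill, and bark may differ. Roasting could help fineness, but I need the native chemistry, so it is out.

The new label will tell people to recheck rates for any different material, mass or vial.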